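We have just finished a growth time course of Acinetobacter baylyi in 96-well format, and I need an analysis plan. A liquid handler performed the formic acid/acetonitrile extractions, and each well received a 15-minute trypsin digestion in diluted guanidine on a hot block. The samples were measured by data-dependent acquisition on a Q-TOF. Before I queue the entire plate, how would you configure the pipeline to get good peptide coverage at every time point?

Hold the queue until you have chosen a missed-cleavage limit using an early, a middle and a late well. Fifteen hot minutes may leave predominantly long, incompletely cut peptides, whichever analyser measures them. A pipeline capped at two omits their sequences, and nothing in its peptide table will tell you they were there.

1. Take the unfiltered MS/MS precursor lists and graph M = z × (m/z − 1.0073). Substantial weight above 3,000 Da is the warning sign.
2. Build your starting configuration around five missed cleavages, with room for about 6,000 Da and the lengths and charges that entails.
3. Clone it with limits of two, three and four, and plot peptide counts at 1% FDR against the limit. Extend the series if the curve has not flattened.
4. Review the gained matches. They should span extra cleavage sites, beat decoys comfortably and have believable isotope spacing.
5. Give every well the same limit, namely the smallest that approaches the maximum yield.

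Keeping the default could lose you over half your peptides. That estimate is borrowed from microwave digestion, so rely on step 3 to establish it for your hot block. If the gain is large, work on more complete digestion before the next plate.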